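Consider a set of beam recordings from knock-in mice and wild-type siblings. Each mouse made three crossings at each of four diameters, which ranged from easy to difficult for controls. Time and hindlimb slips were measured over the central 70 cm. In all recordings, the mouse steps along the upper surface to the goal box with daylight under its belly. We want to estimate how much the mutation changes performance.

Most people would first subtract the groups' mean times. To see what this measures, let p be the fraction of completed crossings that are walked, W the mean walking time and C the mean crawling time. The overall mean is

T = pW + (1 − p)C.

If C is close to W, then T is close to W whatever p is. A mutation could thus replace walking with crawling and leave T unchanged, while failed trials would never enter T at all. Hence each trial must be identified as a walk, crawl or failure. Whether C approaches W is unsettled across labs, so compare them on one beam whenever you observe both.

In these recordings, every mouse finishes on top with its belly clear. There are no failures and p = 1, giving T = W. The simple subtraction therefore estimates the difference in walking time.

Go ahead and average times and slips within each mouse. Report genotype differences with confidence intervals at every diameter, since any one may be the informative one, and test at 0.05/4.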